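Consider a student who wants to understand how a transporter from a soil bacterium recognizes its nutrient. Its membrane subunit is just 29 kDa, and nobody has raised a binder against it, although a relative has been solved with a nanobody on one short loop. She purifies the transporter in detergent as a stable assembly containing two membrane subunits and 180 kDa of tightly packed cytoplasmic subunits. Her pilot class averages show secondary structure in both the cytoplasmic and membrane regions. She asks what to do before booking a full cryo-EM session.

Particle images are so noisy that we can align them only by substantial, ordered features, and only what is held rigidly to those features comes out sharp. A lone small protein buried in a micelle offers very little to align.

That is when engineering becomes necessary. You could insert BRIL and add its Fab, but the junctions may bend and blur the target. With a relative like hers, you would first consider borrowing its epitope. You would check that your loop is similar in length, variable and dispensable for function, then transplant the donor loop and supporting residues in register without linkers. You would adapt the nanobody's framework to bind the universal Fab, NabFab, add the elbow-stiffening nanobody, and check coelution and activity. Experience with that route is still narrow, but it can reveal side chains where a fusion cannot.

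Now look at what she actually puts on the grid. Her particle carries 180 kDa of protein outside the micelle. The membrane region shows detail in the same averages as that mass, so the two are holding together. The figure of 29 kDa describes one chain, and the software aligns the whole assembly. She needs neither a graft nor a fusion, and should proceed with ordinary single-particle work.

First, she confirms that the subunits coelute and that the preparation is active. Second, she adds the nutrient, freezes grids and screens for thin ice and varied orientations. Third, she collects movies, corrects motion and estimates the contrast transfer function. Fourth, she picks particles, removes junk by classification and generates an initial model. Fifth, she separates any distinct states and refines each, using local refinement around the membrane subunits if it helps. Finally, she checks local resolution at the binding site and builds only what the density supports. Every loop in her model will be the protein's own.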